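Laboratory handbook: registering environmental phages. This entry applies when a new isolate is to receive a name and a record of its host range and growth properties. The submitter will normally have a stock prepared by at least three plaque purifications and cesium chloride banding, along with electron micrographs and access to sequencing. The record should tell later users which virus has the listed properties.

1. Count complete genomes in a de novo assembly of all clean reads from the assay stock's nuclease-treated particles. Picking, banding and microscopy can miss a second genome. This is known from one cyanophage stock, and its wider frequency is unknown.
2. Map reads back, because unmapped reads or consistently mixed bases can expose further members.
3. If several appear, run genome-specific PCR on single-plaque lysates to see whether they stay together, and on uninfected host to check for prophage or contamination.
4. Register traits under the stock until it proves single, because a mixture's behavior identifies no particular member.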